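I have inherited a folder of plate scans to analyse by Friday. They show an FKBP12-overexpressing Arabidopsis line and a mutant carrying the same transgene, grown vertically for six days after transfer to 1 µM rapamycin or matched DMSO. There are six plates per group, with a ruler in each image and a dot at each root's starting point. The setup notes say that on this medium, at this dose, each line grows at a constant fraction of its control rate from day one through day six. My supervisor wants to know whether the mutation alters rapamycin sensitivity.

I have only a start and a finish for each root, so I should decide whether that is enough. It would fall short if the drug wore off during the run. That can happen within a couple of days in wild-type seedlings on agar with around 10 µM rapamycin, perhaps because it precipitates. I would then need daily marks and same-day control ratios to find the period of inhibition.

But the setup notes settle this. Both lines hold a constant fraction of control growth for all six days under these very conditions. There are no recovered days to dilute the effect, so I can use the totals, and nothing needs regrowing.

Here is my order of work.

1. I will calibrate each scan against its ruler and trace every primary root from the dot to the tip. That excludes growth made before treatment.
2. I will record line, treatment and plate alongside each length. Roots sharing a plate are not independent replicates.
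3. For each line, I will divide mean growth on rapamycin by mean growth on DMSO. One minus that ratio is the fraction inhibited, and I will estimate its uncertainty from the replicate plates.
4. I will model log growth using line, treatment and their interaction, with a random effect for plate, and look over the residuals. The interaction asks whether rapamycin reduces growth by different proportions in the two lines.
5. I will plot the plate means and report both ratios, together with the interaction estimate and its confidence interval.

My conclusion will be about rapamycin sensitivity at this dose in the FKBP12-overexpressing background. A wider claim about TOR sensitivity would need a dose series of an inhibitor such as AZD-8055, but Friday's question can be answered from this folder.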